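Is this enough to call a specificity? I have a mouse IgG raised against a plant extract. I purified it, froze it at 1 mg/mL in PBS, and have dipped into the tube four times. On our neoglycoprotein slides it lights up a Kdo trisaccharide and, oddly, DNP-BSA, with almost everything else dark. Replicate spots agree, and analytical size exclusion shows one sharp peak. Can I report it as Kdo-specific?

Not yet. Both spots are known to attract IgG damaged by freezing and thawing, probably through partial unfolding or aggregation. That binding can look very selective, and a sharp size-exclusion peak does not exclude it. Replicates agree because they see the same sample.

Make a new preparation, since additives are not known to repair old stock. Minimize time in acid, run preparative size exclusion if you can, and read the concentration. Keep some unfrozen. Before freezing the remainder, mix nine parts antibody with one part 10% BSA, provided your binding buffer already contains BSA. If you need to label it later, use four parts antibody to one part 1 M trehalose instead. Correct for dilution and snap-freeze single-use portions for storage at −80 °C.

Now array the old, unfrozen and protected samples at equal concentrations, alongside an identically handled antibody to a known protein. If only the old tube binds those spots, blame storage. If fresh material binds Kdo and related glycans while the control stays dark, confirm with another assay before reporting it.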